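An ANGPTL3 assay is often meant to estimate how much of this blood protein can inhibit a lipase. Only three-chain assemblies appear active, yet ordinary assays also detect single chains. Any total that includes bystanders overstates the component of interest.

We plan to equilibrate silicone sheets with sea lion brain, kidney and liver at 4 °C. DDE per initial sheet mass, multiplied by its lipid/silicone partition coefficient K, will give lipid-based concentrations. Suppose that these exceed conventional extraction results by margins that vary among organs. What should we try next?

Ask whether the total has an uncounted contributor, since that would bias it upwards.

- The active assemblies correspond to DDE dissolved in silicone.
- The single chains correspond to DDE carried in with absorbed lipid.
- The antibody signal corresponds to the combined extract.

Absorbed lipid could therefore make exposure look too high. Selective antibodies can separate the protein forms, but DDE is identical in both places, so its shares must be calculated.

Neither a common factor nor one scaled to fat content will serve. Uptake varies twofold or more among tissues, provisionally about 0.3% in brain against 0.6% in leaner kidney. Repeat with sheets weighed on a microbalance before exposure and after wiping, rinsing and drying. Divide each result by 1 + Kf, with f its own fractional gain. If lipid explains the mismatch, the margins should shrink.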